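The receptor US28 can vanish from a western blot while cells still produce much of its downstream signal. A little receptor probably keeps the signalling machinery almost fully occupied. Anyone judging a knockdown by that signal would badly underestimate how much protein had gone. In general, an output near its ceiling says little about the size of its input.

Exercise

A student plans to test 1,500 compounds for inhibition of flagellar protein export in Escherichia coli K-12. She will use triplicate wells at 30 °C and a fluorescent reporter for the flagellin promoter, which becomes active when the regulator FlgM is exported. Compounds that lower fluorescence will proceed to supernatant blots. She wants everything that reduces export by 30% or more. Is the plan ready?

Solution

Only compounds that move a downstream output will ever be tested directly. If that output is content with a fraction of the usual activity, intermediate losses disappear. Export here takes the place of receptor abundance, and fluorescence that of signalling. Slower export might still remove enough FlgM to keep the promoter on, so weak inhibitors would be labelled inactive.

This is a suspicion for flagella, but the related Yersinia secretion system gives grounds for it. There, yop promoter feedback in low calcium appears to need around 70% inhibition, although the evidence is sparse. Compounds achieving 30–50% can leave expression untouched, so a more generous cutoff is unlikely to help.

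Before starting, she should produce graded reductions in export and plot fluorescence against supernatant blots. An export-null control proves only that total failure is visible. Unless a 30% reduction clearly lowers fluorescence, she should measure exported protein for all 1,500 compounds.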